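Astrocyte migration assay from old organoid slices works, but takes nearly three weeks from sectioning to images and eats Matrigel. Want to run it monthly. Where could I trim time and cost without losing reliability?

I'd start by shortening the outgrowth and replacing any thick Matrigel layer with a thin coat. A 1:50 to 1:100 dilution in cold DMEM/F12 for an hour at 37°C uses very little, especially in eight-well chambers with single-use aliquots. Poly-L-ornithine plus laminin is my fallback if attachment suffers. If I need 3D invasion, I'll keep the gel but use 10 to 20 µL per slice.

I'd also trim any floating recovery after sectioning to 1 to 3 hours, since days in suspension can leave slices less able to stick to glass.

Next run, I'll compare old and new coatings on slices from the same organoids, taking brightfield images at days 4, 7, 10 and 14. The earliest day that clearly separates my conditions becomes the endpoint.

Overnight primaries for GFAP and SOX9, then secondaries and tiled 10x imaging, should take two days. I'll keep organoid numbers unchanged, since cutting replicates would cost me reliability.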